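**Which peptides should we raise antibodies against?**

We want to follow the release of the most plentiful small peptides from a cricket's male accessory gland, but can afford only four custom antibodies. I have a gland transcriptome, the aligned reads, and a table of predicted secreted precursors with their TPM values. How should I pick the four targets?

Most people would sort by TPM and order the top four. That can buy you an antibody against something barely present. TPM includes reads from the 3′ untranslated region (UTR), and some peptide genes with long UTRs have far deeper coverage there than in the coding sequence. The firm examples are two ant venom genes. Nobody knows how common it is in crickets, so look before ordering.

Open your favourites in a genome browser and check their boundaries. For each, calculate mean 3′ UTR depth over mean coding depth. Repeat for strongly expressed transcripts with comparable overall and UTR lengths in that library. Flat coverage lets you keep TPM, while a similar tilt in the controls sends you to deal with library bias.

For a gene-specific excess, rule out mismapping, then sort all candidates by aligned coding bases per base of coding sequence. Keep both lists, since the new one could penalize a good target whose coding region was captured badly.

Run mass spectrometry on the secretion where the lists conflict, using a calibrated, targeted assay before dropping a favourite. Spend the antibody budget on the peptides that prove plentiful.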